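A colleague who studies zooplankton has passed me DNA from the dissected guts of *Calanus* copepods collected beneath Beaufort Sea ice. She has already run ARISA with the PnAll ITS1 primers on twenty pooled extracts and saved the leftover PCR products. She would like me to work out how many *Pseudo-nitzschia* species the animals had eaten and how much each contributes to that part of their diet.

These animals graze on many diatoms, so I have to consider what else the primers could copy. PnAll is a perfect match to *Fragilariopsis oceanica*, a likely food under ice. Its 190 bp fragment sits inside the *Pseudo-nitzschia* range. If I accepted everything in that range, a gut containing one or two target species would gain 50–100% in richness, and the apparent main food might belong to the wrong genus.

First, I'll have some leftover products sequenced and compare their lengths with the instrument's calls. I need our own offset, and I must preserve 1 bp bins.

Second comes the decisive job of sorting the corrected peaks. The targets are *P. pungens* at 142 bp, *P. obtusa* at 147, *P. seriata* at 150 and 151, *P. delicatissima* at 168, *P. arctica* at 178 and *P. granii* at 180. The last two migrate 1 bp longer than their sequences predict, and *P. australis* overlaps at 150. I'll mark 190 as *F. oceanica* and give everything else no genus name.

Third, I'll count target species in each pool, with *P. seriata* contributing once. Adding the unnamed peaks gives an upper estimate.

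Fourth, I'll divide each target's height by the sum of target heights. Where that sum is zero, I'll record no species detected and leave proportions undefined.

Fifth, I'll express *F. oceanica* and the unnamed peaks as separate percentages of the whole trace.

Finally, I'll redo the proportions with unnamed peaks in the denominator and sequence any that change the dietary picture. The size list was not established for guts, so I'll confirm the common peaks now and in later batches, and screen regional diatom sequences for primer matches and product lengths.

She should know that these figures describe amplified ITS1 copies. The target-only calculation has not been validated against cell counts, and digestion may distort it further.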